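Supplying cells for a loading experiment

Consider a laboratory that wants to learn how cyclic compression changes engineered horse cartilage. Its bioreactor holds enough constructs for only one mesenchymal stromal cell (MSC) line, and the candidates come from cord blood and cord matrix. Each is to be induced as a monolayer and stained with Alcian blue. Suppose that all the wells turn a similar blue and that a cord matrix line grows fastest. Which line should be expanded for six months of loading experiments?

A well turns blue because the dye binds sulfated glycosaminoglycans, which are made inside cells and are not unique to cartilage. Equine cord matrix and cord blood monolayers look comparably blue, yet in 3D cord blood cells build abundant cartilage matrix and cord matrix cells build little. Breaking the tie on growth rate therefore risks six months of compressing constructs with hardly any cartilage in them.

Record whether each line's stain is intracellular, as seen in cord matrix cultures, or extracellular, as in cord blood cultures. Location is untested as a selection rule, so the choice rests on 3D culture.

Seed 500,000 cells in 20 µl per 5 × 2 mm type I/III collagen sponge and leave for 1 hour at 37 °C. Induce for 28 days at 21% oxygen in incomplete chondrogenic medium with 50 ng/ml BMP-2 and 10 ng/ml TGF-β1, alongside controls without growth factors. Compare safranin O, type II collagen protein, and Col2a1, Acan and Sox9 mRNA. Expect a cord blood line to lead, and expand the best matrix producer for the bioreactor.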